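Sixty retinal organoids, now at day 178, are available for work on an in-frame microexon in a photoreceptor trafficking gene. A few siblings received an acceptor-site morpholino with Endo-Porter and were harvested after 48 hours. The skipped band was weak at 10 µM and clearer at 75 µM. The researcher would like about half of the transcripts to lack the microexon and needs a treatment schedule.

The schedule follows from what must happen before a band appears. Oligo has to enter the tissue, leave endosomes and bind new pre-mRNA, while older full-length messages have to disappear. A 48-hour sample may catch only the start of this chain. Meanwhile, the oligo is stable and photoreceptors do not divide, so whatever gets inside can keep acting. Slow arrival combined with slow loss predicts weeks of increasing skipping, with each further dose adding to the supply. This explanation is plausible but unproven.

It follows that the brighter pilot band is a poor reason to choose 75 µM, well above the roughly 25 µM where damage begins increasing. Choose 10 µM if lactate dehydrogenase release stays near control levels. One application might reach a third by day 28, so a goal of half calls for dosing on days 0, 7, 14 and 21.

Since these estimates have little replication behind them, include single-dose and matched control-oligo groups. Compute 100 × skipped / (skipped + full-length) every seven days, and prolong treatment first if it falls short.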